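An RNA biologist would naturally assume that a nitrocellulose membrane catches protein and lets loose RNA go, so that any RNA remaining must be attached to protein. Yet some membranes retain unattached RNA, by an unknown mechanism. It takes a sample with the attachment step omitted to reveal the surplus.

My other reading was on soil columns, which often stand on clean sand. Once drained, that sand contains air-water interfaces that capture the pollutant PFOS. Less emerges below, and leaching is underestimated. The two cases need not share any chemistry, but in each, something regarded as scenery holds the substance being measured.

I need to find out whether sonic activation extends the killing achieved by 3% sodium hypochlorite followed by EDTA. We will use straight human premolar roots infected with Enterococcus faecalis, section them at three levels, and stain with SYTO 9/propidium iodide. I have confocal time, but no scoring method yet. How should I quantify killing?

My cells also sit in a material that is easy to overlook, and any reagent it holds will enter the measurement. Dentin matches the membrane and sand, while dye matches the RNA and pollutant. Since I look at what stays behind, my error would be upward. I could report deeper killing where activation had only spread the damage further.

Hypochlorite, especially with EDTA, can turn bacteria-free dentin red, probably by leaving a porous matrix that keeps dye. The evidence is slim, but the colour fades with depth, so raw red/total fluorescence may overstate disinfection.

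I will prepare roots without hypochlorite and reserve it for treatment. Each complete treatment gets its own uninfected roots, imaged at the same settings, depths and levels, because saline controls lack the damage. At high magnification I will exclude diffuse matrix staining and rings around tubules, and check that uninfected roots then score near zero. If they do, I will report the area of dead bacteria together with green survivors within it. Otherwise, I will assess killing by culture.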